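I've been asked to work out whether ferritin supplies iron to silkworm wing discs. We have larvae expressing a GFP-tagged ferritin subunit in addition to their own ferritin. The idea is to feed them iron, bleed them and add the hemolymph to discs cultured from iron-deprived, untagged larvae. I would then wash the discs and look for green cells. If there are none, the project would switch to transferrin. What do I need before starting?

I should measure the discs' iron gain alongside GFP and base the decision on that. In cultured Drosophila prothoracic glands starved of iron by AGBE knockdown, hemolymph from iron-fed ferritin-GFP larvae relieves the starvation signs and leaves no detectable GFP. Ferritin is the suspected carrier there. It isn't established that this extends to silkworm discs, but if it does, dark images would make us abandon a working supply route.

First, I'll prepare hemolymph from iron-fed and chelator-fed donors. The fly diets use 1 mM ferric ammonium citrate or 120 µM of the chelator BPS. I'll start there and measure hemolymph iron to set suitable silkworm doses.

Second, I'll culture matched discs with each hemolymph, starting at 100 µl per 1 ml of medium for 24–48 hours. I'll include medium alone and a positive control that I have verified raises disc iron.

Third, I'll wash the discs thoroughly, image them and measure iron per unit protein, subtracting the medium-only value. Green cells would need this measurement too, since fly glands lacking the trafficking protein Evi5 accumulate tagged transferrin and still starve.

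Fourth, I'll check the controls if iron stays flat. A working positive control sends me to hemolymph dose and iron loading. A failed one means fixing the assay.

Fifth, if iron rises, I'll look for its carrier. Free iron alone and transferrin-depleted hemolymph will test the obvious alternatives. The deciding comparison is ferritin-depleted against mock-depleted hemolymph, because whole hemolymph contains much besides ferritin. Purified iron-loaded and iron-free ferritin will then tell me whether it works by itself.

If the gain disappears when ferritin is removed, we'll pursue ferritin. If the gain survives removal, or a sound assay with well-loaded hemolymph shows none, we'll turn to transferrin.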